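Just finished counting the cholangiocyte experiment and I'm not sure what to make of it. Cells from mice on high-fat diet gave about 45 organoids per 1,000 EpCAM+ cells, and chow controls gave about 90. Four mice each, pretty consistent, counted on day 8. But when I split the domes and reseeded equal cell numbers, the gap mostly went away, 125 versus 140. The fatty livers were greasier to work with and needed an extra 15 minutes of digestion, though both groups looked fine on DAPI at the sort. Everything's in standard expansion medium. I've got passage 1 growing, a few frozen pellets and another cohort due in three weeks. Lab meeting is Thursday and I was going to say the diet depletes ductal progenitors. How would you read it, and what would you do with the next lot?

I wouldn't claim depletion yet. The extra digestion is completely confounded with diet, and can damage cells that still exclude DAPI. Recovery after passage fits temporary stress, though it also fits fewer progenitors, since passaging selects the cells that grew. The same number of progenitors could also be making clones too small to count on day 8.

On Thursday, say that visible primary organoid formation halves, largely recovers on passage, and needs a digestion control.

With the next cohort, split each minced liver between both digestion times, with 10 µM Y-27632 throughout. If longer digestion drags chow towards 45, you have your explanation. If the gap persists at matched times, mix labelled chow cells into fatty digests to test lipid toxicity. Before claiming fewer progenitors, also grow one cell per well and replate wells separately, including empty-looking ones, to see whether the fraction yielding colonies still differs. Record EpCAM+ yield per gram and fix a lobe for CK19, because duct expansion could dilute progenitors without depleting them.

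Meanwhile, try the extra 15 minutes on a spare chow liver.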